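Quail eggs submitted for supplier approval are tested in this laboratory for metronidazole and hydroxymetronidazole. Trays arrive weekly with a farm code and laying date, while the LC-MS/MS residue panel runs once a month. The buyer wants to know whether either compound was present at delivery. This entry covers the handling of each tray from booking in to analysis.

Most people would refrigerate the trays, but in hens' eggs a month at 4 °C removes more than half of both residues.

1. Homogenise on arrival and freeze single-use aliquots at −20 °C, because later freezing recovers nothing.
2. If a month's refrigeration is unavoidable, multiply expected metronidazole by 0.40 and hydroxymetronidazole by 0.25. Choose sensitivity and calibration to reach below both, so that positives stay measurable.
3. Compare positive quail homogenate before and after storage, because these approximate planning factors, and frozen stability, need confirming in this species.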